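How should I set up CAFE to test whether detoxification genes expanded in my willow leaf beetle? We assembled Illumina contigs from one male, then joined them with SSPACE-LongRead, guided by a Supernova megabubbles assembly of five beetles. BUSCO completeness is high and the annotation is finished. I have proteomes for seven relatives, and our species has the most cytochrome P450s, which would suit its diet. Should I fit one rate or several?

Check the gene counts before fitting either model. Megabubbles output contains both haplotypes of phased regions, and scaffolding can install them as separate loci even when your contigs were clean. Pooling probably makes this worse. Expect many or most complete BUSCOs to be falsely duplicated. CAFE would read the same inflation as expansion.

Run BUSCO on the contigs, guide, scaffolds and annotation (one isoform per locus), and see where the duplicated fraction jumps. Evidence across pipelines is thin, so measure your own.

Then rebuild from one beetle's linked reads, exporting with pseudohap2 and using just one of the two files. Re-exporting the pool is an untested fix. That file may still hold extra alleles, so look for duplicated BUSCOs, half-depth regions and length above a single-beetle k-mer estimate. If these point to leftovers, run Purge Haplotigs and recheck.

Map raw reads to the result. Formerly duplicated genes at ordinary single-copy depth were artifacts, while twice that depth supports real copies worth retaining. Reannotate, recount the P450s, and then compare rate models.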